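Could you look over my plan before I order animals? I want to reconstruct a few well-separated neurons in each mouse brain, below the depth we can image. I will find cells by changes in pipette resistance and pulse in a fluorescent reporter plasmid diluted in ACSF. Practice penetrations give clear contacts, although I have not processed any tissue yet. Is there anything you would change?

Replace the ACSF with potassium gluconate internal solution. With ACSF or saline, you can detect cells all day and still find none labelled. Sodium entering the permeabilised cell may be responsible, although that explanation is untested.

On each approach, halt at an 8–10% resistance rise and release pressure without suction. Listen for spikes, try brief current injections if there are none, and electroporate only cells that fire. The evidence for this solution choice is narrow, so confirm expression in two or three mice before placing the full order.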